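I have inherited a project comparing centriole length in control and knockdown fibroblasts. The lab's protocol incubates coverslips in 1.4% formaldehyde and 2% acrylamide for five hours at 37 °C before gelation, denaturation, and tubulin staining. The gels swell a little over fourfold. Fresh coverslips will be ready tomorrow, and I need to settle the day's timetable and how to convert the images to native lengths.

Five hours would worry me with methacrolein, which restricts the expansion of dense structures when a separate 0.1% treatment at 37 °C runs much past 7–10 minutes. Here the anchor is formaldehyde with acrylamide, for which several hours is normal, so that window does not apply. I will start the full incubation in the morning and cast gels in the afternoon. Then I will calculate each gel's factor as final width over initial width, divide the centriole lengths by it, and compare the controls with reference dimensions as usual.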